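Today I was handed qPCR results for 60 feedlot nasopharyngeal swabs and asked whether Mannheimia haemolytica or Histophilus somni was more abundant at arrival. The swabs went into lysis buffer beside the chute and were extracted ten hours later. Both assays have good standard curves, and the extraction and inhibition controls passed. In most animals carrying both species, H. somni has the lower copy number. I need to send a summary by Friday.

Ten hours would concern me if these swabs had spent it in broth. *H. somni* can keep increasing there until around 14 hours, after total growth stops, and I would need species-specific curves from known positives to choose a harvest. But these went straight into lysis buffer, so nothing grew and there was no late peak to miss. I will convert both results to genome copies per swab, compare them within each animal, and report that *H. somni* was less abundant in most animals carrying both.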